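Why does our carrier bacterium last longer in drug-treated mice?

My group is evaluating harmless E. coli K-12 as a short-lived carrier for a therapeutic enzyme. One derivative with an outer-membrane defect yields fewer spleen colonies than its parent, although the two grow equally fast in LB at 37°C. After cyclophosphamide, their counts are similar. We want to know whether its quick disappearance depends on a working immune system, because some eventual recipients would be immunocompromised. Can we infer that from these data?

Best answer: Colony counts from a mouse reflect growth and survival at that animal's real temperature, which climbs to almost 38°C each night and can fall about 1°C after cyclophosphamide. An envelope mutant may cope at 37°C yet fail just above it. Your treated mice could therefore be more hospitable because they are cooler.

Compare parent, mutant and a complemented derivative at 36, 37, 38 and 39°C, on plates and in liquid, with temperatures confirmed to ±0.2°C. Check viability as well. Express mutant growth rate relative to the parent's over three or more independent runs. Then collect round-the-clock core readings from treated and vehicle animals, beginning before dosing.

If the mutant does relatively worse at vehicle temperatures, repeat the comparison while warming treated mice to match. Should the rescue vanish, heat is the likely restraint. Alternatively, deplete specific phagocytes, confirming both the depletion and an unchanged body temperature. Rescue under those conditions supports immune clearance.

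This concern comes from limited fungal work, so establish the threshold and the cooling in your own system.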